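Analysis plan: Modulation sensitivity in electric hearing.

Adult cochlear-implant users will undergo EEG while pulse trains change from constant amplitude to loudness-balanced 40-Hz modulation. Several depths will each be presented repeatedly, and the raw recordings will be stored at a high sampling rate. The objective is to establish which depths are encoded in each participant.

The natural first choice is to fit cortical change-response amplitude against depth. That response usually drops out below full depth while encoding continues, leaving inflated or indeterminate thresholds. We will instead test the 40-Hz steady-state response in the same trials' modulated portions, using Hotelling's T².

First, we will interpolate over pulse artifacts and measure phase lag in degrees at 34, 37, 40 and 43 Hz. Latency, the slope divided by 360, should be 0.030–0.050 seconds. Near-zero values indicate artifact and render a participant unmeasurable. The shallowest significant depth will bound the encoding threshold from above.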